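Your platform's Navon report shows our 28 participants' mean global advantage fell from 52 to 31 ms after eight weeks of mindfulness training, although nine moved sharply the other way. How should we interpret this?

Treat it as a possible reduction in global advantage, which you can't attribute to mindfulness without a control group. I'd consider three explanations, in this order.

- Practice often speeds responses and can shrink the gap between levels. Check whether the drop survives using log response times, although that only addresses general speeding.
- Measurement noise and day-to-day fluctuation could account for the drop, because Navon difference scores are often unreliable. Calculate a 95% confidence interval on the paired changes. With 28 people, 21 ms excludes zero only if the standard deviation of the changes is below about 54 ms.
- Training may have helped attention to detail. Faster local responses with preserved accuracy and less global interference would fit, though practice can produce these too.

Nine reversals are unsurprising. Individual Navon scores shift between visits even when split-half reliability is high, probably because temporary states affect the whole session. If changes had a standard deviation of 45 ms, you'd expect about nine people to move the other way. Check their errors and outlying trials, but keep them in and avoid calling them a subgroup. Plot everyone's before and after scores: if those nine started unusually low, regression to the mean is likely.

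For now, report the group change with its interval and split-half reliability. Next time, randomise against an active control, add a practice session and compare final scores adjusting for baseline. About 64 per group gives 80% power for a medium effect.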